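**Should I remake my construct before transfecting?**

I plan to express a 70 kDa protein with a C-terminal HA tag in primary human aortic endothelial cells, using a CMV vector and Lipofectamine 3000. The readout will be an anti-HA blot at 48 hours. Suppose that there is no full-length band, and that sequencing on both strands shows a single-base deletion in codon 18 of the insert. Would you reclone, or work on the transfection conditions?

Reclone it. Losing one base in codon 18 shifts the reading frame for nearly the entire protein, and translation will probably stop soon afterward. That plasmid cannot encode your full-length, HA-tagged product however strongly the cells express it.

There is a situation in which a blank blot from these cells calls for changing the conditions. An intact CMV plasmid delivered with Lipofectamine 3000 gives very little protein in human aortic endothelial cells, and keeping 5 µM MRT67307 present for the first 24 hours, including after the 4-hour rinse, increases it about four- to fivefold. That helps when the right protein is being made in small amounts. With your deletion, stronger expression would only give more of the wrong product.

Sequence another colony if you have one, restore the missing base by site-directed mutagenesis, or amplify the insert again from a verified template with a high-fidelity polymerase. Then read through the whole coding region and the junction with the tag. Save your primary cells until you have a clone with the correct frame.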